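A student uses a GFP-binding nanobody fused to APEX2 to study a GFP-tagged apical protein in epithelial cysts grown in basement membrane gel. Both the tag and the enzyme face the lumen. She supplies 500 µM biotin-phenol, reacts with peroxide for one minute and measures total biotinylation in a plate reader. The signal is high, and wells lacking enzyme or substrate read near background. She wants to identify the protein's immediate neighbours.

Question 1. Do these readings show that the neighbours were labelled?

They do not, because distant labelling needs the same enzyme and substrate. Excess radicals may saturate nearby residues and deposit most biotin on matrix micrometres away.

Question 2. How should she choose her conditions?

She should image GFP and biotin across entire cysts while lowering substrate through 500, 50, 40, 20 and 10 µM. Loading stays at 30 minutes, followed by one minute with 1 mM peroxide. Stopping at 15 seconds is another option. For each cell, she calculates R = (apical intensity − background) / (matrix intensity − background). She wants high R, coincident bait and biotin peaks, and signal she can detect reliably.

Question 3. Can she reuse the winning condition for a Golgi bait or intact tissue?

She must titrate again, because the appropriate dose depends on compartment and preparation. The guidance itself comes from limited HRP imaging and extends to APEX2 only through shared chemistry, so her own images must justify each condition before proteomics.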